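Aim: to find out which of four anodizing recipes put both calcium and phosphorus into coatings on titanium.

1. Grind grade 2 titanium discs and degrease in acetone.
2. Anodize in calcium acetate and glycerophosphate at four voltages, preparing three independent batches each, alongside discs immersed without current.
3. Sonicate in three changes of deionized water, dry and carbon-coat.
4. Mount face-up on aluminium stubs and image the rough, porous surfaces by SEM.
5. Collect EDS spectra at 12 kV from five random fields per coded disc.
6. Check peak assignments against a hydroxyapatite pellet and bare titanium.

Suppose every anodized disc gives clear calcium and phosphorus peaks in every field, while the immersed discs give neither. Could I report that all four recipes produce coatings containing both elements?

Let's ask how we could see calcium and phosphorus in every field without either belonging to the coating. The strongest candidate is leftover electrolyte. Anodizing creates pores that the immersed discs lack, so clean immersed discs cannot prove that we washed the anodized ones equally well. However, calcium acetate and glycerophosphate are water-soluble, and we sonicate in three changes of water before drying. Traces might survive in narrow pores, but EDS needs roughly tenths of a percent by weight to register an element. Residue is therefore unlikely to give clear peaks throughout every batch, and material sealed inside the growing oxide is reasonably counted as coating.

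Next, we could be misnaming peaks. Phosphorus, at 2.01 keV, lies close to lines from gold, platinum and zirconium, but we coat with carbon and use commercially pure titanium. Calcium, at 3.69 keV, is well separated from titanium at 4.51 keV and its escape peak near 2.77 keV. Aluminium from the stub overlaps neither element, and the hydroxyapatite and bare titanium spectra check the assignments directly.

What about the volume we sample? A 12 kV beam excites both elements adequately and reaches roughly a micrometre deep, so it may pass through the thinner coatings. The metal beneath would only dilute the signals, since it supplies no appreciable calcium or phosphorus. Roughness likewise alters X-ray absorption and apparent concentrations, but it cannot create characteristic peaks. These effects would matter if we ranked recipes by content or quoted calcium-to-phosphorus ratios. Our claim concerns only presence, and it does not depend on identifying a mineral phase either.

I would go ahead as planned and, given those results, report that all four recipes produce coatings containing both calcium and phosphorus, as detected by EDS after washing. The risk that residue or misassigned peaks explain the finding is low, and I am confident that the method supports this conclusion.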